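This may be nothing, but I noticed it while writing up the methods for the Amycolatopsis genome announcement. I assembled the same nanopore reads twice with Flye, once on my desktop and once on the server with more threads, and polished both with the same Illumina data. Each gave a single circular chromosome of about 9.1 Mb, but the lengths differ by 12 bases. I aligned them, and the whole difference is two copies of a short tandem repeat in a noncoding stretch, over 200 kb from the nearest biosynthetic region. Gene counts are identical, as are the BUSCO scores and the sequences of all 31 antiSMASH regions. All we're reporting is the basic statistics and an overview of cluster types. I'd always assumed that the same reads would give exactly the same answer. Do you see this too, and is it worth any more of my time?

This is normal for Flye, and it isn't worth more of your time. With multiple threads, work can finish in a different order from run to run, which slightly changes the draft sequence and its consensus. Tandem repeats are a typical place for that to show, and Illumina polishing often leaves the difference because short reads map ambiguously there. Nothing you are reporting depends on those 12 bases.

Pick one assembly, ideally the one with the more complete run records, deposit it, and take all your statistics from that file. Give the Flye and polisher versions and settings in the methods as usual. The second run needs no mention.

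If you want repeatable output in future, Flye's --deterministic option makes the initial assembly stage single-threaded, at some cost in speed. There's no need to rerun this one, so carry on with the write-up.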